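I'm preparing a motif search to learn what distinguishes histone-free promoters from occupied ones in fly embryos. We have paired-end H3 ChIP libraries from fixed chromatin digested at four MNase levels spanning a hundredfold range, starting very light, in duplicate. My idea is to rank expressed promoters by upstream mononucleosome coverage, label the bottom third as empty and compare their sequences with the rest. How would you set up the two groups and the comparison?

Fix the labels before searching for motifs. Roughly a quarter of expressed fly promoters may carry fragile nucleosomes, which even your weakest digest cuts below mononucleosome length. They would land in your empty group, and their motifs would be credited with excluding histones. Total coverage also hides them, because short fragments are scarce.

1. Recover all insert lengths. Separate those under 140 bp from those of 140–200 bp, confirming that the split lies just below the mononucleosome peak.

2. Combine concordant duplicates at each level. Express each size class as counts per million (CPM) of that class in that digest.

3. Find candidates in the weakest digest's short-fragment track, which is the essential profile. Find ordinary nucleosomes in the longer fragments from all levels together.

4. Retain candidates with five or more fragments that either avoid ordinary nucleosomes or show at least four times as much short as long CPM in the weakest digest.

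5. Measure fading as the slope of log2(short CPM + pseudocount) against log2(MNase concentration), with the median of sample medians as pseudocount. Remove GC dependence by LOESS, span 0.1, so that base composition is less likely to drive your motifs.

6. Rescale scores and ranks to 0–1 and smooth the curve. Label the low tail fragile until the slope first falls under one.

7. Use the 200 bp upstream of each start site to form three groups: fragile, ordinarily occupied and no particle detected. The fragile group should show a short-fragment peak within its mononucleosome trough, giving way to the ordinary array pattern in strong digests.

8. Compare motif frequencies between groups, matching GC content and expression.

Check depth as fragments × 170 / mappable genome size, aiming above 240 overall and 1.3 for weak-digest short fragments. Calls fall off steeply near that lower figure, so your third group may still contain occupied promoters and should not be labeled histone-free.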